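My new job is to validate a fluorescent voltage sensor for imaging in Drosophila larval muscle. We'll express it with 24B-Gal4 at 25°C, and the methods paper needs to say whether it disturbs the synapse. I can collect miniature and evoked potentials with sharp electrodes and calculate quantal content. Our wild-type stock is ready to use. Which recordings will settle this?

I need larvae with one copy of the driver and no sensor. With MHC-Gal4 at this temperature, driver-only larvae have roughly 25% smaller minis and a third more quantal content than wild type, while EPSPs barely change. A harmless sensor could look disruptive.

That offset isn't established for 24B, so I'll measure it by comparing driver with wild type, and check sensor-only larvae against wild type too, all reared together. My verdict will come from sensor-expressing versus driver-only larvae, on mini amplitude, evoked amplitude and quantal content, without also requiring a difference from wild type.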